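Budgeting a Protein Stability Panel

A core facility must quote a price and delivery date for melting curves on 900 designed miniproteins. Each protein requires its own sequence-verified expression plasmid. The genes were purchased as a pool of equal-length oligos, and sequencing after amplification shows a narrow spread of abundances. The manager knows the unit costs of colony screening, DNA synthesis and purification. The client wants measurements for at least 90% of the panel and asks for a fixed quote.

The quote depends on how many genes the first cloning will deliver. Simulating picks from amplicon reads gives only the most favorable answer, because ligation, transformation and plating can leave much of an even pool rare or absent. A reserve for extra colonies offers little protection against this. The useful reserve is time and money for a second synthesis and cloning round.

A quote issued now should allow for remaking about half the genes. This is a cautious allowance drawn from sparse evidence, and some pools need little rescue. A firm quote requires the following work.

First, produce far more independent transformants than could ever be screened, with only a brief recovery in liquid so that sibling cells do not inflate the count.

Second, and most importantly, measure what grew. Harvest representative plates containing many more colonies than the intended screen, and sequence their plasmid DNA with minimal amplification. Store the remaining plates for picking.

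Third, compare gene frequencies before and after cloning at matched read counts. Dropouts, weak correlation and a larger Gini coefficient reveal distortion.

Fourth, sequence pilot colonies separately to obtain the fraction u that give a pure, readable clone and the fraction q of those that are perfect. With p as each gene's frequency among transformants, expected coverage R(N) after N picks is the mean of 1 − (1 − u·p·q)^N over all 900 genes. Undetected genes count as zero.

Fifth, price several values of N. The client needs 810 genes, so any shortfall is 810 − 900·R(N). Add the cost of N picks to the cost of supplying that shortfall by independent recloning or a smaller new pool. Choose the cheapest combination, then add purification, measurement and the time for any second round.

Finally, screen in batches and chart unique perfect genes against picks. Revise the estimate if progress trails it, and switch to remaking when that becomes cheaper per new gene.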